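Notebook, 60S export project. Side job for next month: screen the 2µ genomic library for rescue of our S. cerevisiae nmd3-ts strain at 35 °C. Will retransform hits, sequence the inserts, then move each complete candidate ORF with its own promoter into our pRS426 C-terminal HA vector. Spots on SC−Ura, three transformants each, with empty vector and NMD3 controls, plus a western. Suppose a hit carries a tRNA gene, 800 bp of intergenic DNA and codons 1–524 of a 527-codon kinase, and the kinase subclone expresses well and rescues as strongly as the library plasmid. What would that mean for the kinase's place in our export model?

My first inclination would be to call the kinase a dosage suppressor, so I should work out exactly what those two plasmids would establish. The tRNA gene stays behind on subcloning, and equal rescue without it leaves it little to explain. Some intergenic DNA comes along as promoter, but an expressed, essentially intact ORF is the far likelier cause. Retransformation and three independent transformants make a chromosomal suppressor implausible.

Dosage limits the interpretation. A 2µ plasmid runs at tens of copies per cell, enough for a kinase to reach substrates it normally barely touches. Better growth could also come from stabilising mutant Nmd3 without any direct role in export. That is the usual qualification on this kind of screen, and I can handle it by wording the claim modestly.

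Then there are the three missing codons. They are about half a percent of the protein and probably irrelevant to folding or catalysis. But three residues is also the entire size of a peroxisomal targeting signal, most of a CaaX box, or enough to hold a pair of palmitoylated cysteines, as at the ends of Yck1 and Yck2. The library clone would lose those residues and read on into vector. My subclone would restore them but attach HA, which can disable a signal that must sit at the very end. Both constructs could therefore produce the same mislocalised kinase, and their agreement would look like confirmation. Releasing a membrane-bound kinase could raise its nuclear or cytosolic concentration enormously, and the western would look perfectly healthy.

Most kinases have no such signal, so I think the native protein would probably rescue too, but neither construct would have tested it. I'll record such a hit as suppression by a C-terminally altered kinase and keep it out of the export model until I've spotted one more plasmid alongside: the full ORF, untagged, with its own stop codon and terminator. If that rescues, it enters as a candidate dosage modifier.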